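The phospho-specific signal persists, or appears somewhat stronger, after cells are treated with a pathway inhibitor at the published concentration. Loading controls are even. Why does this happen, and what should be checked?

A signal that rises usually means the drug is active but the site is a poor reporter of inhibition. If it is merely unchanged, inadequate inhibition becomes more likely.

1. The site may lie on the drug's target or upstream of it. Inhibition relieves negative feedback, as when rapamycin raises phospho-AKT or some MEK inhibitors raise phospho-MEK. ATP-competitive AKT and JAK inhibitors can also protect their targets from dephosphorylation. PF-4708671 raises Thr389 phosphorylation on S6K1 while blocking its activity, whereas mTORC1 inhibitors lower both. Blot a downstream substrate instead, such as PRAS40 for AKT, ERK for MEK, STAT5 for JAK2 or S6 Ser240/244 for S6K1.

2. The pathway may have rebounded before harvest. Feedback can restore signaling within hours, so look at 30 to 60 minutes.

3. The exposure may be too low. Published concentrations transfer poorly between cell lines and serum levels, and stocks degrade or precipitate. Make a fresh stock and titrate it. If you stimulate the cells, add the inhibitor an hour beforehand and keep it present.

4. The wiring may differ in your cells. Another kinase can maintain the site, as RSK does for S6 Ser235/236, and RAF inhibitors can activate ERK in cells with wild-type BRAF and active RAS. Check the genotype, and inhibit the other kinase or a step further downstream.

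5. The band may be misleading. Even loading doesn't exclude a rise in the protein itself, so normalize to its total level. Confirm that lambda phosphatase removes the signal and that knockdown removes the band.

The quickest way to distinguish these is to run vehicle and 0.1, 1 and 10 times the published concentration for one hour and for your usual duration. Probe your site, the total protein and a direct substrate, using unsaturated exposures. Avoid changing the medium at dosing, since fresh serum stimulates many pathways.

If substrate phosphorylation falls while your signal stays, change the readout. An early fall with later recovery indicates rebound or drug loss. If nothing falls, test a structurally unrelated inhibitor alongside yours in a known sensitive line.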